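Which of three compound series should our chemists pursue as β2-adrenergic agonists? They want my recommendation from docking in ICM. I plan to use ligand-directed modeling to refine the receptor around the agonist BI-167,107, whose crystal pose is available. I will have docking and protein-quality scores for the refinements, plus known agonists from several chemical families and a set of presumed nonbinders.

My recommendation will inherit the preferences of whichever pocket I use, since refining β2 shifts the chemical families it favors. In ICM, some β2 refinements with crystal-like poses screen worse than the starting crystal, and some with different poses improve on it. For BI-167,107 specifically, more crystal-like contacts do pick the winner, so contacts deserve more attention than a visual overlay.

I'll rank refinements on the average of their two normalized scores and take 25. Next I'll record contact types by residue and cluster at a Jaccard distance near 0.6, that distance being unshared contacts divided by all distinct contacts in a pair. Each cluster's top model and the crystal get screened, best of three dockings per compound. I'll examine agonist recovery overall and by family in the top 1%, 5% and 10%.

Before imposing a pose cutoff, I'll pick winners from a few passing models and equally many failing representatives on half the reference compounds, then bootstrap the comparison on the reserved half. I'll rank the three series with the crystal if it prevails, with a failing model if it prevails beyond noise, and with the best passing model otherwise.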